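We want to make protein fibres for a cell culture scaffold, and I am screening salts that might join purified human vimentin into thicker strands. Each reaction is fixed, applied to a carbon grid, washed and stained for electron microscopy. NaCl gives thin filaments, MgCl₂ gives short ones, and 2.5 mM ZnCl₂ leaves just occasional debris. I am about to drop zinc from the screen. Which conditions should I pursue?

Keep zinc, and rescreen it by assembling the protein on a glass slide and viewing it unwashed. Zinc can produce vimentin bundles large enough for a light microscope while fixed grids show only scraps, so your screen may be rejecting the very product you want. Loss during blotting and washing is a likely but untested explanation.

Mix 5 µL of 10 µM vimentin in 5 mM PIPES, pH 7.0, and 0.1 mM DTT with 5 µL of 5 mM ZnCl₂ on the slide. Cover it, protect it from drying for about 15 minutes at room temperature, and scan broadly by differential interference contrast. Include protein-only and zinc-only slides.

If fibres appear, repeat with one part FITC-labelled vimentin to four parts unlabelled, and check that they fluoresce. Estimate the assembled fraction on a gel after spinning a parallel reaction at 100,000 × g for 30 minutes.

Continue using grids for sodium and magnesium. The best evidence for bundles comes from hamster protein, so titrate zinc with yours, and remember that the glass may influence fibre shape.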